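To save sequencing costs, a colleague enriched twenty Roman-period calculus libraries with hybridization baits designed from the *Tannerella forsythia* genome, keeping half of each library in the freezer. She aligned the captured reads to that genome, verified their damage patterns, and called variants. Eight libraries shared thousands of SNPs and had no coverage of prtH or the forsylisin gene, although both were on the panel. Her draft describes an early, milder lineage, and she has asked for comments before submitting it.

Baits and read aligners both tolerate mismatches, so both collect DNA from relatives of their target. Ancient calculus frequently contains one such relative, *Candidatus* Tannerella abscondita, which lacks prtH and forsylisin and is still alive today. The eight libraries could belong to it. Their damage supports their age but cannot identify them, and I recommend the following revisions.

First, shotgun sequence the frozen halves, since capture largely misses genes that have no bait. Assemble and bin each library separately. Require at least 50% completeness and less than 10% contamination, aiming for 90% and 5%.

Second, and most importantly, cluster the bins at 95% average nucleotide identity alongside isolates and ancient and modern assemblies from the whole genus, including unnamed ones. Verify the clusters as clades using species-derived and universal markers. Be wary of poor lone bins, and consider joining clusters at 93–95% identity if the tree fails to separate them. Display quality scores beside the tips to expose grouping by quality.

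Third, realign the captured reads to a combined reference containing one genome from each cluster. Mark mixed libraries, label unassembled ones as provisional, and call SNPs separately for each species. Revisit any library that still has excess variants or a shared block of missing genes.

Fourth, annotate all genomes with one pipeline, construct a pangenome, and test for change over time inside each species. Look at *Tannerella* from other hosts too, since finding a gene there favors loss over recent gain.

Fifth, verify absences with the shotgun reads. Forsylisin and other KLIKK proteases often fail to assemble, while genes near 35% GC can escape both assembly and mapping in old material.

The claim of an early lineage can stand only if these genomes fall within *T. forsythia*. The word "milder" should go either way, because lacking known virulence genes does not establish how harmful an organism was.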